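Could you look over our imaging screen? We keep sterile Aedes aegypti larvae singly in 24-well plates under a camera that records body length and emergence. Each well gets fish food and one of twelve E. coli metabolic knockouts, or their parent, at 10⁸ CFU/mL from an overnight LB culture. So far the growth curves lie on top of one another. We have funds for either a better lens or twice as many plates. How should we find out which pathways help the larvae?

The usual response to overlapping curves is to measure more finely or add replicates, but both preserve the condition that may be erasing the differences. Your wells start full of bacteria made from LB. Those cells probably hand the larvae metabolites that a knockout could not produce from fish food. Even bacteria that cannot divide can carry some larvae to adulthood at that density.

Spend the money on a second dose, about 10³ CFU/mL, at which nearly all bacterial biomass must be made in the well.

First, check that the parent gives adults reliably at that dose. If it fails, increase the inoculum stepwise and take the lowest that succeeds.

Next, run every strain at the low dose and at 10⁸ together. Wash the cultures, plate the inocula to verify them, keep rations identical, and leave some wells uninoculated. Begin with five independent replicates of singly housed first instars. Your present camera is adequate if you can classify each animal daily for 14 days and tell adults, stalled larvae and deaths apart.

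Set aside wells for viable counts, sampling the water over time and the larvae at fourth instar. This matters most at the low dose, since normal colonisation from a heavy inoculum does not guarantee it from a light one.

Then fit `adult ~ strain * dose + (1 | replicate)` with binomial errors, and make multiplicity-corrected comparisons with the parent at each dose. Your hits are knockouts that give fewer adults with normal counts, and you should confirm them by complementation. A deficit that vanishes at 10⁸ indicates masking. Where counts fall too, the strain may just grow or colonise badly. Call a pathway dispensable, for that dose and diet, only if its low-dose interval rules out a meaningful loss.

Masking has been seen only for fatty acid degradation, and its mechanism is inferred, so some of your knockouts may well remain neutral.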